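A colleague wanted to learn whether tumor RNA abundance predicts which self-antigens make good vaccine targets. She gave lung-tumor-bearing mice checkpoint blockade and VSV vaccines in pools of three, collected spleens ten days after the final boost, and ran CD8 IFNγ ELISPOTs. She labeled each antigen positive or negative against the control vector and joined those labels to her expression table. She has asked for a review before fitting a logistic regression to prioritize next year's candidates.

The regression should wait, because the negative labels may be wrong. Day 10 suits antiviral T cells, but responses to encoded self-antigens can strengthen over the following weeks. At a third of the full dose, an immunogenic antigen may not yet be detectable. Her model could end up predicting early detection and steering her away from useful targets.

She should mark those negatives as unresolved and repeat the assay about 30 days after the boost. That cohort needs preassigned harvest dates, a blockade-only group, and irrelevant-antigen vector controls with the same total dose and blockade. Deaths must be recorded, as survivors can flatter the average.

For each antigen's peptides, she should compute (stimulated − unstimulated spots) × 10^6 / CD8 cells plated and compare it with the late vector controls. Anything still negative deserves an individual, full-dose test read equally late. She can then relabel and fit.

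How widely this delay occurs is unknown. Comparing her early and late labels will show whether it matters in her model.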